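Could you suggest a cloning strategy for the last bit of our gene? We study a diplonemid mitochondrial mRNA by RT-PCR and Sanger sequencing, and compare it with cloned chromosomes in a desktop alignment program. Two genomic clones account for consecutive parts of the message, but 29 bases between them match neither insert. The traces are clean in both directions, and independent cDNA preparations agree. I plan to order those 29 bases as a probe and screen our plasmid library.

Hold the order, because you may already have cloned the source. Diplonemid module ends can carry so many A-to-I and C-to-U edits that alignment software abandons them. A probe copied from edited cDNA could also fail to bind its own gene.

Orient both inserts like the mRNA. Copy about 40 bases following the upstream match and 40 preceding the downstream match. Lay each against your 29 bases, anchored at its own match, with no gaps. Count a position as compatible if it is identical, or has A in the clone and G in the cDNA, or C in the clone and T in the cDNA. The two clones may share the stretch, although a handful of compatible bases proves little. Spare Ts at the join may be appended uridines.

If this accounts for the stretch, lengthen the existing modules. Sequence genomic PCR products to exclude variants, and try RT-PCR for precursors linking module body, stretch and unprocessed flank. Should both flanks fail, keep the stretch unassigned and search your other genomic sequences under the same rules before screening.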